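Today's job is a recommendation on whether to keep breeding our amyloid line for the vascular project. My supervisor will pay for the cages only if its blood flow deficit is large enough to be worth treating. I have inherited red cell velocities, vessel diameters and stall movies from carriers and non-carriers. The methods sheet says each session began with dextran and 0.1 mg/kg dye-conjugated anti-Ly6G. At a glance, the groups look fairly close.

A quick verdict could scrap a useful line because our stain had partly treated it. That much antibody spares neutrophils, but it can still push up flow in amyloid animals, apparently by weakening the cells' hold on vessel walls. Non-carriers have almost nothing to unblock, so the groups would move closer together despite identical handling. Bright cells still stuck in the movies would not reassure me, since I cannot see the ones that left.

I should not assume this happened, either. There is little low-dose evidence, and results differ from lab to lab.

So I will request age-matched carriers and non-carriers and measure flow, plus unmoving shadows in capillaries, with only dextran on board. That baseline gap will decide the colony's future. Next I will add our label, or isotype in comparison animals, and track the same vessels for the usual session length. An antibody-specific rise that is greater in carriers would show that the inherited data understate the deficit.

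For now, my advice is to keep the breeders until those baselines are in.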